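# Testing catalytic dependence in yeast with GAL1 spot assays

When testing whether a Rho-modifying glycosyltransferase needs catalysis to inhibit yeast, compare wild type and catalytic mutant on glucose as well as galactose.

In *Saccharomyces cerevisiae* MH272α, GAL1 constructs of sYeGT, YkGT, Afp18 and the PaTox glycosyltransferase domain already reduce growth on glucose. This inhibition depends on the catalytic DxD motif: yeast grow when both aspartates are changed to asparagine (NxN). Even without induction, then, enough active enzyme is present to inhibit growth.

On galactose, neither wild type nor mutant grows. The usual approach of scoring galactose and treating glucose as a loading control therefore misses the difference. It makes catalysis look irrelevant and the informative plate look like a pipetting error.

Why the mutants fail on galactose is not established. Residual catalysis is possible: sYeGT NxN keeps some UDP-sugar hydrolase activity in vitro, although YkGT NxN has almost none. Toxicity unrelated to catalysis, or poor growth on the medium itself, could also be responsible. The glucose comparison works in each case.

The pattern is known for these four related tyrosine-modifying enzymes, in one strain, on plates. Whether it extends to other strains, other promoters or threonine-modifying glycosyltransferases is not established.

## Procedure

1. Prepare fresh wild-type, mutant and empty-vector transformants, and keep them in selective glucose medium.
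2. Adjust each suspension to an A600 of 1.0 and make fivefold serial dilutions. Rely on these matched densities for equal loading.
3. Spot 4 µL of each dilution on selective glucose and galactose agar, with all three constructs on each plate.
4. Incubate at 30 °C for three days, extending to five if needed.
5. Check both plates against the vector. If the vector fails, fix the strain or medium. If only wild type is inhibited on glucose, score glucose. If both grow normally there, score galactose as usual. If neither plate separates them, try adjusting expression, lowering it if both are inhibited. Without a vector, default to whichever plate separates them.
6. Compare wild-type and mutant protein levels after brief induction, because a less abundant mutant could also grow better.

If wild type is inhibited on either sugar while a comparably expressed mutant grows, conclude that inhibition under that condition depends on catalysis. If all you have is equal inhibition on galactose, leave the question open and compare on glucose first, then try weaker induction if needed.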